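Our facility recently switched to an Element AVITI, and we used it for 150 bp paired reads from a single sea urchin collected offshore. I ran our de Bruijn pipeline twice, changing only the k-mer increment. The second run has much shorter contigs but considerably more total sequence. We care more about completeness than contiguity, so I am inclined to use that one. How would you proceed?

Reads from any short-read instrument map to their own allele when both alleles are assembled, which lowers apparent heterozygosity and depth. Use that to test the extra sequence, since a shattered assembly can grow by around half while becoming less complete.

Estimate heterozygosity and haploid size from raw k-mers. For each run, map reads, remove duplicates, and divide called SNPs by length. Expected depth is mapped bases over haploid size. Shortfalls in both measures indicate expansion, while local excesses suggest collapse. Choose the contiguous run if it matches expectations, and otherwise reassemble.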